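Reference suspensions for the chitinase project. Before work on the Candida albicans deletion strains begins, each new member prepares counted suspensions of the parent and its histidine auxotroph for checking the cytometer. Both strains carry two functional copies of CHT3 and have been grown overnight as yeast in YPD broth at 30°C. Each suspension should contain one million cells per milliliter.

The usual choice is to count the overnight cultures, and here that is right. Broth causes undercounting with cht3Δ/Δ cells, which stay joined in YPD and instead need Winge agar at 30°C (24 hours, a 14-hour restreak, then straight into PBS). These two strains retain Cht3, so proceed normally.

1. Wash the broth cultures in PBS to remove the medium.
2. Vortex and count a dilution promptly, because yeast settle.
3. Dilute to one million cells per milliliter using that count, since ordinary single cells and budding pairs need no special preparation.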